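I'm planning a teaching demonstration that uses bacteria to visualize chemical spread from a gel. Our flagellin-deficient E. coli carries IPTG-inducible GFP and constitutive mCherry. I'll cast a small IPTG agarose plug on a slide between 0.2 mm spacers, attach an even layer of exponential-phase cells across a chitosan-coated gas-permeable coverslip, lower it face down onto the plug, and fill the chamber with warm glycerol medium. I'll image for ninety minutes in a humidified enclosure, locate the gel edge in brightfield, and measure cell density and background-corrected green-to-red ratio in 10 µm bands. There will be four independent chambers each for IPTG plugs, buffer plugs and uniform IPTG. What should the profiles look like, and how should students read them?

Expect green to appear over and near the plug after roughly twenty to forty minutes, then brighten and extend outward. Buffer plugs should stay near baseline, and uniform IPTG should give a rise everywhere. IPTG will spread about two to three millimetres in ninety minutes, so a single field beside the edge could look flat, especially if induction saturates. The exact shape is hard to predict without the plug's size and concentration.

Several possible distortions are already covered. Your cells cannot swim, so they will not migrate along the gradient. The permeable coverslip should supply oxygen for fluorescent protein maturation even over the gel, and the red signal largely corrects for uneven cell numbers. Chitosan may stress cells, but it coats every coverslip.

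The gel edge is harder to interpret. Cells over the plug are pressed between agarose and chitosan, while those outside sit in liquid and can shed their daughters. That could change growth, permeability and expression, putting a step or ring in the ratio exactly where students expect a chemical boundary. Buffer plugs would reveal density effects, but produce too little GFP to show altered induction, and uniform IPTG only tests this if a gel is present.

I would therefore give the uniform chambers a plug equilibrated with the same IPTG concentration as their medium, and tile images from over the plug to about five millimetres beyond it in every chamber. Have students compare profiles at matched times and distances, treating each chamber as one replicate. An edge feature that also appears with uniform IPTG reflects the gel's effect on cells or imaging, while a broad decline that moves outward only around IPTG-source plugs indicates chemical spread. They should read that curve as a delayed, saturating record of the cells' exposure, so half the green-to-red ratio does not mean half the IPTG.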